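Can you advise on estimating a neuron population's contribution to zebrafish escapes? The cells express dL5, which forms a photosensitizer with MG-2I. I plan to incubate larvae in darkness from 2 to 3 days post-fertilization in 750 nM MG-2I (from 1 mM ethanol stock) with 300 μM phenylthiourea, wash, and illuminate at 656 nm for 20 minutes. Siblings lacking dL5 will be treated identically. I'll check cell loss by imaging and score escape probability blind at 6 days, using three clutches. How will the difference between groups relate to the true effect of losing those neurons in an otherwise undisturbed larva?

Let's follow a larva through the experiment. From day two to day three it sits in darkness while MG-2I enters its tissues and binds dL5 in the target neurons. Could that alone alter escapes? Free dye is a very poor photosensitizer, and both groups receive it. The bound complex is unique to the dL5 larvae, but it needs light to make singlet oxygen. To mislead us, it would have to cause a lasting disturbance in the dark, beyond the very cells we are about to kill. That is unlikely, and stray light during washing would likewise act mainly on those cells.

The larva also experiences 0.075% ethanol and 300 μM phenylthiourea. That is little ethanol, but the phenylthiourea is above the customary 200 μM and can affect thyroid function and eye development. A shared effect largely cancels, so we would need it to change how much escapes depend on these particular neurons. Exposure lasts only a day, begins after the basic escape circuit has formed and ends three days before testing, so we expect any such interaction to be small.

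Next come 20 minutes of red light. The control larva experiences the same illumination and handling, while the dL5 larva makes singlet oxygen, which is so short-lived that damage stays largely within expressing cells. Both then have three days for acute stress to pass and debris to clear. Could the circuit recover in that time? Replacement neurons would have to differentiate and connect, or other pathways take over much of the job. Some adjustment is possible, but nothing here suggests enough to erase a substantial deficit.

We should therefore expect the group difference to approximate the true effect of losing those neurons, with no large bias from the dye or incubation. Provided imaging shows near-complete loss, we can take control minus ablated escape probability as our estimate at six days. If many target cells survive, it will probably be an underestimate.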